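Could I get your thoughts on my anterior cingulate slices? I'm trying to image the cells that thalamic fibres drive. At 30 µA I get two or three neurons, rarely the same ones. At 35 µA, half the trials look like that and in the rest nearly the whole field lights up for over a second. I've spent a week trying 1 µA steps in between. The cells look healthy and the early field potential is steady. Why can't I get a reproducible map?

You're most likely sitting at the threshold for an all-or-none network burst. The steady early field suggests that the input is reproducible, but the few cells it fires vary, and sometimes they ignite recurrent excitation. Finer current steps won't help, because the network probably ignites before most directly driven cells fire reliably.

I'd suppress the recurrent activity and then stimulate harder. Try ACSF with 4 mM calcium and 4 mM magnesium, which raises spike threshold and reduces polysynaptic recruitment, though weak direct responders may drop out too. Use chloride salts, omit phosphate and keep it well gassed to avoid precipitation. If bursts persist, add 50 µM D-APV, since prolonged bursts rely heavily on NMDA receptors, while the early AMPA response should survive. Allow 15 minutes, then give single pulses every 30 seconds from about 30 to 100 µA. Look for currents that reliably evoke bursts in normal ACSF but not in the new solution, and confirm that the early field potential is preserved at the same current. Choose a range where the map changes little, run 20 trials, and map response probability for each cell.

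Check your current recipe first, though. Any GABA-A blocker should come out, and magnesium at or below 1 mM or potassium above about 3.5 mM will encourage bursting. Also consider electrode position, since stimulation near the cingulate can recruit callosal and local axons. If you can't separate those, express ChR2 in mediodorsal thalamus and use a red indicator, though you may still need to suppress bursts.

The quickest test is to record cell-attached from a few responders at 35 µA. Spikes arriving tens of milliseconds late, with variable timing and only on burst trials, indicate network recruitment. Then raise the current to check whether early spikes really need more than bursts do in your slices. In the new solution, look for early, tightly timed spikes, then break in to confirm a fixed-latency EPSC.

If you never get reliable firing without bursts, the direct input may be mostly subthreshold, which is plausible given the strong feedforward inhibition in this pathway. Somatic imaging would then miss most connected cells, so I'd switch to patching with ChR2 stimulation in 1 µM TTX and 100 µM 4-AP.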